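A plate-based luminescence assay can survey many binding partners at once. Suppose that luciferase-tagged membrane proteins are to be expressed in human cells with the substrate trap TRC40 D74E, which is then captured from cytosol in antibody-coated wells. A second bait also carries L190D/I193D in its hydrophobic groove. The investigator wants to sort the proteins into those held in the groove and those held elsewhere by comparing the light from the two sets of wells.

Two baits are not enough, because a groove-sensitive partner can survive a charged mutant. In pull-downs, the aspartates reduce binding of most clients, yet golgin-84 stays bound and CASP and giantin bind more. Lysines at the same positions substantially reduce golgin-84 binding, while CASP persists. Retest every survivor, whatever its sequence, by blotting parallel pull-downs with empty vector, D74E and both charge variants, normalized to bait. Above-background retention with both only hints at another site. Assign a protein to the groove-sensitive class if either mutant loses it.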